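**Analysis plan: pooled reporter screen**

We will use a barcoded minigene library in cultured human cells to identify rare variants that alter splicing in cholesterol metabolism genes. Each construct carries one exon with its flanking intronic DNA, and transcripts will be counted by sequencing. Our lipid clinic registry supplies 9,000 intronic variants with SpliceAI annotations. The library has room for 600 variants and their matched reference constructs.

Library space will be divided among three independently ranked groups. The first will contain SpliceAI's leading predictions. The second will contain substitutions and deletions overlapping an experimentally mapped or predicted branchpoint, or the two bases before it, with BPHunter scores of 3 or more. The third will contain variants introducing an acceptor dinucleotide, however weak, between branchpoint and natural acceptor. SpliceAI will neither filter nor order the last two groups. Branchpoint disruption can receive a score of zero, so merely loosening a shared threshold would still leave real defects out of the library.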